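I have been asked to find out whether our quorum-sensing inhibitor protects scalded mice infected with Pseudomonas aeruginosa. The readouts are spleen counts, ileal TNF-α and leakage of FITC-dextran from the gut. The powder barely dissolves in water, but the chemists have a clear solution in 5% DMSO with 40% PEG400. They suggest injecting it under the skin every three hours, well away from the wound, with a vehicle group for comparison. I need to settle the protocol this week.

Before anything else, I need a vehicle that leaves the infection alone. PEG400 at 40% stops Pseudomonas growing, and this mixture can lower spleen counts and inflammation even from a distant injection site. My vehicle group would not rescue the experiment, because the inhibitor cannot prevent damage the solvent has already prevented. I will try 10–20% w/v aqueous sulfobutylether-β-cyclodextrin instead. Animal evidence is thin, so I will check growth curves, then pilot it against saline in infected mice on our schedule. I will accept only shifts far smaller than the benefit we expect.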